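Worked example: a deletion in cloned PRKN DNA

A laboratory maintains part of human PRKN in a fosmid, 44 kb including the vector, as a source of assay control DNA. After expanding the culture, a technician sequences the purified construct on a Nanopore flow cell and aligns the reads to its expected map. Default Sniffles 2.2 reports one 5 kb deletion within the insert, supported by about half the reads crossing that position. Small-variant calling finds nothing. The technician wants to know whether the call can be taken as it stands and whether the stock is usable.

A lone deletion call needs caution when a much larger event could have been filtered out. Sniffles 2.2 tests events over 50 kb by comparing their central depth with flanking depth. In a diploid genome, uneven coverage can make a real heterozygous deletion fail that test, so a person with two damaged alleles appears to have one.

Here the entire construct is 44 kb. No deletion within it can be long enough to meet that filter, and relaxing the long-deletion setting would recover nothing. The default output is the appropriate starting point, and ordinary clone verification is enough.

1. Open the alignments at the call. Confirm that reads from both strands share the same junction and align well on each side of it.

2. Locate the breakpoints on the construct map and note which features have been lost, particularly any exon or primer site needed for the assay. Repeats at the two ends would suggest recombination during growth.

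3. Count reads supporting the deleted and intact forms. Their presence together indicates a mixed preparation. The fraction is approximate, since library preparation and sequencing can favour some molecules, and a value near one half does not imply heterozygosity in a bacterial clone.

4. Streak the original stock for single colonies and prepare DNA from several. Screen them with a restriction digest that distinguishes the 44 kb construct from the 39 kb derivative.

5. Sequence a preparation with the expected digest, compare its consensus with the map, and freeze a fresh stock from that culture.

Once the junction has passed routine inspection, the technician can report a mixture of intact fosmid and a derivative lacking 5 kb. The present preparation should be replaced before use as a control. There is no reason to delay that decision for altered caller settings or optical mapping.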